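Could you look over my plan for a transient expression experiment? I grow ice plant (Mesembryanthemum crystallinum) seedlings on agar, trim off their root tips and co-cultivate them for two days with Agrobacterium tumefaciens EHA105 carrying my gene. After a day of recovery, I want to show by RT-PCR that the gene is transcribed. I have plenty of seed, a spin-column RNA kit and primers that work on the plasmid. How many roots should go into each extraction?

In young ice plant seedlings, EHA105 gives transient expression mainly in the cotyledons, and GUS staining shows none in the roots. Trimming the root tip raises the share of seedlings that express, but the cut does not mark where they express. Extract cotyledons, because roots could make a working construct look dead, and whole seedlings would probably dilute the signal.

1. Infect at three days old, with the root tips removed, using bacteria induced in acidic AB-MES medium with 200 µM acetosyringone. Five-day-old seedlings do nearly as well, but week-old ones respond poorly.
2. Treat a parallel batch with an intron-containing GUS reporter, ideally in your strain and under your promoter. Bacteria cannot splice the intron, so the stain reports plant expression. Stain these seedlings whole and score each organ.
3. After the recovery day, cut the cotyledons from your experimental seedlings, blot them and freeze them at once. Leave the hypocotyls and roots behind.
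4. Weigh some spare cotyledon pairs and calculate the seedlings per pool as n = target mass / mass per pair, keeping below the column's capacity. Expect roughly three quarters of them to contribute expressing cotyledons, and replace that estimate with your own staining rate when you have it. It counts seedlings, so the share of expressing cells may be much smaller.
5. Alongside the transgene, amplify a plant reference transcript to check the cDNA, a no-RT control to reveal DNA carryover, and the plasmid to check the PCR. If your cDNA gives only the reference band, look at the stained batch before blaming the construct.

The evidence for this organ pattern is narrow and rests on staining, so sensitive RT-PCR might find a little root expression. Your stained batch will confirm the best tissue under your conditions. Repeat it if you change the plant, strain or delivery method.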